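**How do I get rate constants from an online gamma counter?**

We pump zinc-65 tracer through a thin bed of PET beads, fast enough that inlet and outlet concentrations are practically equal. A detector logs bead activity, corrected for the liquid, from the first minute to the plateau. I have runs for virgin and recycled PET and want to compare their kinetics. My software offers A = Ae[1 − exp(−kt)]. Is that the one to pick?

Use A = Ae − (Ae − A0)exp(−kt) instead, with A0 fitted freely, and delete the (0,0) row. Leaving that row in undoes much of the benefit.

Even under constant flow, plastic often takes up solute unusually quickly at first, because its internal diffusion layer is still growing. A0 captures this. Your software's equation has to stretch k instead, by anything up to an order of magnitude, and the plot can still look good. The stretch varies between materials, so recycled PET could appear faster when it is actually slower.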